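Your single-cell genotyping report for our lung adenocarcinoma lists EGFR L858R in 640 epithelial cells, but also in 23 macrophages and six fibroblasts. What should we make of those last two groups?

They are most likely technical carryover from tumour cells, and I wouldn't interpret them as mutant macrophages or fibroblasts.

The usual source is ambient RNA, released by damaged tumour cells and captured in other cells' droplets. Next come doublets, where a tumour cell shares a droplet with another cell, and PCR chimeras that attach mutant sequence to the wrong barcode. Macrophages can also contain RNA from tumour cells they have engulfed.

The quickest check is to look at mutant molecule counts and epithelial markers, such as EPCAM and keratins, in those 29 cells. One or two mutant molecules, at a level predicted by empty droplets or seen in T cells, suggest background and call for a stricter threshold. A full epithelial programme with high total counts suggests a doublet, which should be removed. An excess confined to macrophages would fit engulfment, without proving it. For calls from nanopore amplicons, judge which cell types carry the mutation using only barcode and UMI pairs also assigned to EGFR in the short reads. That helps exclude spurious molecules, though it loses some real ones and won't remove ambient or engulfed RNA.

The six fibroblasts deserve a look at inferred copy number, since tumour cells that have become mesenchymal can be mislabelled. Several mutant molecules plus the tumour's copy number changes, without evidence of a doublet, would justify reclassifying them.

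For now, describe the mutation as present in the epithelial compartment, with rare unconfirmed calls elsewhere. If a conclusion depends on those calls, test DNA from sorted populations by droplet PCR, or co-stain sections with an L858R-specific antibody and lineage markers.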